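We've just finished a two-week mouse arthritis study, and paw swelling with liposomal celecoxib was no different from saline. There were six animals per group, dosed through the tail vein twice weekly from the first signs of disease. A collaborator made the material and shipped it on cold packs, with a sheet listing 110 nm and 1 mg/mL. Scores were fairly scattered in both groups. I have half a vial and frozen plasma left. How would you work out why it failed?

My best bet is too little drug exposure. Assuming 100 to 200 µL per 25 g mouse, you gave 4 to 8 mg/kg twice weekly, whereas oral celecoxib is commonly given at around 10 to 30 mg/kg daily. It can also leave liposomes quickly in blood, so the carrier may not have bridged those gaps.

Next is the material itself. The stated 1 mg/mL may be what was added, or drug may have crystallised in storage or transit. Ask your collaborator whether it was measured after purification. Third, six animals with scattered scores could easily hide a moderate benefit.

Start with the vial. Look for crystals under a microscope, ideally with crossed polarisers, and repeat the sizing. Dissolve a well-mixed aliquot in methanol for HPLC, and compare it with the supernatant from another spun at about 2,000 g for five minutes. Low total drug means you underdosed, while a drop after spinning suggests precipitation or aggregation. Either calls for a fresh, assayed batch, probably with less drug per lipid.

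Check the bleed times before paying for plasma LC-MS. Little drug within a few hours of dosing supports poor exposure, but finding none three days later tells you little. Meanwhile, plot each mouse's change from baseline and see whether the confidence interval for the group difference includes a worthwhile effect. If so, the study was inconclusive.

If the vial passes, run a small pharmacokinetic comparison with free celecoxib, sampling at about 15 minutes and 1, 4 and 24 hours. Rapid loss means you need more frequent dosing or a formulation that retains the drug.

For the next efficacy study, randomise at onset, measure paws blind and size the groups from your observed scatter. Above all, include daily oral celecoxib as a positive control, so you can tell failed delivery from an unresponsive model.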